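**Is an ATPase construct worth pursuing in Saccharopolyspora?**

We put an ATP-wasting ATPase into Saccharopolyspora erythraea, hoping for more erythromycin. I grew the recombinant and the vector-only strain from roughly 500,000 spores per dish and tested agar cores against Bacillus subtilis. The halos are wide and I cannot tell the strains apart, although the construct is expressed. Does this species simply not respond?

**Best answer:** You cannot tell yet. In Streptomyces, heavy seeding can trigger antibiotic production by itself, probably through starvation. If your species behaves similarly, the vector-only strain is already induced and the ATPase has little visible effect to add. Reports are mixed even for Streptomyces, so test this explanation directly.

Seed both strains at 10³, 10⁴ and 10⁵ viable spores per dish, treating 10³ as your starting comparison. Hold the agar volume constant, and avoid quieting the control with phosphate, which may silence both strains. Core similarly covered patches on your normal day and one day either side.

Look for conditions where both grow dependably but the control's halo stays narrow, then repeat with fresh cultures. Weigh dry mycelium from matching cellophane plates in case the recombinant merely grows more.

If the halos still match, measure erythromycin in mycelium and agar extracts on the same LC-MS instrument. Halo width rises only with the logarithm of concentration, so it can miss a real gain.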